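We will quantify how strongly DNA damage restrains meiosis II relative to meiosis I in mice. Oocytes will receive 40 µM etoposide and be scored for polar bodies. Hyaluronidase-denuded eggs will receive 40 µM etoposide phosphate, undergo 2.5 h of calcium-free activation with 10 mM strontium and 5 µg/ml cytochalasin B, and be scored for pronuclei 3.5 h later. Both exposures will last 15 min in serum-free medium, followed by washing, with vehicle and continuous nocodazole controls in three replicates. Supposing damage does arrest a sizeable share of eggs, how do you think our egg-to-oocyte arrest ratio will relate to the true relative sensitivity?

Your ratio reflects relative sensitivity only if both stages receive comparable damage. Eggs could be less permeable than oocytes, but etoposide crosses membranes passively, the cells are similar in size, and the zona is porous to small molecules. A large difference on that account is unlikely.

The bigger problem is that the two groups get different compounds. Etoposide phosphate is a charged prodrug that enters cells poorly and must be dephosphorylated to poison topoisomerase II effectively. In patients, phosphatases convert it quickly. Your medium has no serum, the cumulus cells are gone, and you wash after 15 minutes. Any phosphatase on the eggs themselves will probably convert only a small fraction in that time, whereas the oocytes get 40 µM active drug immediately. Neither the vehicle nor the nocodazole control would reveal this, since nocodazole shows only that the spindle checkpoint works.

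I expect your egg-to-oocyte ratio to underestimate the true relative sensitivity, possibly so severely that eggs look like vehicle controls and meiosis II appears to ignore damage. The shortfall cannot be corrected from these data. Use etoposide itself at both stages, with matched solvent and exposure, and check for comparable damage by γH2AX staining, ideally over a few doses, before comparing arrest.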